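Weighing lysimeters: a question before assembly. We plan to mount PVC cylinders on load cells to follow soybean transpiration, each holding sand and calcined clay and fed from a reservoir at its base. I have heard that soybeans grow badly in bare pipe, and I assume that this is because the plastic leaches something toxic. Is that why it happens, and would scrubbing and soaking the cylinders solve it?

Most people would wash the pipe first, but that stakes the run on a guess. Bare PVC does give stunted, shallow-rooted soybeans in wick-watered sand and calcined clay, and polyethylene lining gives healthy ones. Leaching is only one possibility, and a liner's success does not tell us what it protects against.

1. Sleeve every cylinder with polyethylene before filling and taring. This remedy works in wick-fed columns without our having to identify the mechanism.
2. Leave the sleeve open underneath, because water must enter from the reservoir.
3. Fill with 60% granitic sand and 40% Safe-T-Sorb by volume, which supports healthy plants. Turface wicks well but brings dead leaf spots and frequent early death, so test any substitute through to maturity.
4. Before trusting unlined pipe, washed or otherwise, randomize about five such cylinders among five lined ones, with equal fertilizer and ample water. Our lysimeters may not behave exactly like simple columns.
5. Compare shoot mass, rooting depth and leaf health at maturity, since survival alone does not show good growth. Unless the two sets clearly do equally well, assemble all lysimeters with sleeves.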